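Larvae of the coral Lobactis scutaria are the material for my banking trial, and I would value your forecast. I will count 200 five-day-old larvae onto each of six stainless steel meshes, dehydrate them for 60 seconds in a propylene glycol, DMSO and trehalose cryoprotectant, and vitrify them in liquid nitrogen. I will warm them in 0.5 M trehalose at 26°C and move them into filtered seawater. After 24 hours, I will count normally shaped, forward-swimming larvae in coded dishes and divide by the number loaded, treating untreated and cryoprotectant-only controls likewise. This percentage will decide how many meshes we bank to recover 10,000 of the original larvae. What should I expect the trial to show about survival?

Propylene glycol and DMSO suppress ice, but they are also toxic and, with trehalose, draw water from cells. Sixty seconds allows limited chemical injury, and the cryoprotectant-only control will reveal it, so this should not mislead. The warming trehalose also adds osmotic pressure, but that restrains swelling while the permeating solutes leave, and 26°C is a normal temperature for this coral.

The steel holds liquid as well as larvae, and extra liquid slows cooling and warming. However, heat crosses a 0.1 mm watery layer in roughly a tenth of a second or less, so a thinly loaded mesh should allow substantial survival. Any ice damage would count as a real loss.

The wires are also hard edges against which soft, shrunken larvae can tear during freezing, warming and rinsing. Ordinarily a torn animal would simply be scored as dead. Coral larvae, however, heal readily, and their surface is ciliated, so pieces can close up and swim. The 24 hours allowed for recovery could therefore turn one damaged larva into two or more small, normally shaped swimmers. Coding the dishes would not prevent this, and neither control undergoes the same stresses.

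The arithmetic is sensitive to such splitting. If 100 of 200 larvae survived whole and another 40 each yielded two swimmers, the score would be 90% although only 50% were intact. That would suggest banking 56 meshes when 100 were needed. A half-volume fragment is still about 80% of normal length, so it could easily pass inspection.

The forecast is for many swimmers, with a real risk that the percentage overstates survival of the original larvae and even exceeds 100% on some meshes. Inflation seems more likely than not, although its size is uncertain. Photograph each dish just after warming and at 24 hours to compare numbers and sizes with the controls, and calculate the bank from full-sized survivors only. Until then, the raw percentage is best treated as an upper limit.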